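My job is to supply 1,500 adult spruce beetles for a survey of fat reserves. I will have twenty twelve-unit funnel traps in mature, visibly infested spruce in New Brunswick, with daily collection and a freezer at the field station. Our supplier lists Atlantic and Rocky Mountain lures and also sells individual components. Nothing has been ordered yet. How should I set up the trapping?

Beetles burning their fat in the cups would be the usual concern, but daily collection and freezing limit that.

The open choice is a bait whose regional label invites me to assume that it suits the residents. Chemical signals vary between populations, and a recipe can become standard without resembling what the locals emit. Ordering the Atlantic lure would probably make that mistake. At about 25 beetles per trap or fewer, I would get at most around a third of my target.

I will order MCOL, seudenol and spruce terpenes, and leave out frontalin. This blend follows eastern pheromone production and catches roughly four to eleven times as many, though it has been tried in few places. At a cautious 95 per trap, twenty traps should give about 1,900. I will space them at least 15 m apart, check early counts against the target, and remove eastern larch beetles before extracting any fat.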